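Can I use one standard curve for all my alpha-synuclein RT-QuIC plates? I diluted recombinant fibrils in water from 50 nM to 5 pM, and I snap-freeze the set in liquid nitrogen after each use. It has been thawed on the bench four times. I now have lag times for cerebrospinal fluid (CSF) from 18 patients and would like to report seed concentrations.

Remake the standards first. Freezing and thawing fibrils diluted in water can markedly shorten lags after one cycle, and further with repeats, making your patients read too low. Weak standards shift most, so a single offset cannot fix it. Recombinant seeds in CSF show no obvious change, although evidence is limited.

Dilute a single-use concentrated aliquot freshly into seed-negative CSF and refit lag against log concentration. CSF itself can accelerate or inhibit seeding, depending on the laboratory, so spike one dose into several donors' negative CSF alongside water. Report quantities across patients as approximate.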